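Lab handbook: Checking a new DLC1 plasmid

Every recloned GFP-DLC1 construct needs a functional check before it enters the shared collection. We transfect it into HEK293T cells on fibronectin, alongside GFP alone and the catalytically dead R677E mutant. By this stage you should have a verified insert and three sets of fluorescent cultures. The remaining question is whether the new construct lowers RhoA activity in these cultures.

1. Choose the standard rhotekin pull-down. Lysates can mislead in primary endothelium, where DLC1 can inhibit basal Rho without changing the total and the basal membrane must be imaged. These are HEK293T cells, in which pull-downs do detect its effect.
2. Match density and handling across dishes, because both influence Rho activity.
3. Lyse on ice and clear the lysates promptly, since RhoA continues to hydrolyze GTP after lysis.
4. Equalize protein and save some of each input, because RhoA abundance can differ between constructs.
5. Incubate the remainder with rhotekin beads in the cold to capture active Rho, then wash.
6. Blot bound and input fractions for RhoA, and divide bound by input to correct for abundance. Probe inputs for GFP to confirm full-length expression.
7. Compare against both controls in three independent transfections. The mutant can act as a dominant negative, so it is an unsafe reference on its own.
8. Accept the plasmid if it consistently lowers the ratio. Record the cell line, because this result does not validate the assay in endothelium.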